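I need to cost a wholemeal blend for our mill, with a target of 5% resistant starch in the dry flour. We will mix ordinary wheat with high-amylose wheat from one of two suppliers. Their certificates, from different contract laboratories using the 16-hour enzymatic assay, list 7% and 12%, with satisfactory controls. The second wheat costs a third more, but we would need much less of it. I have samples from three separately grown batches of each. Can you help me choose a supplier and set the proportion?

Hold the order until the wheats have been measured together. Pancreatic α-amylase lots with matching labelled activity can give wholemeal readings twofold apart, yet agree on kit controls and purified starch. That could account for the entire gap between your certificates.

1. Ask both laboratories for their α-amylase lot numbers. Without a match, the certificates are not directly comparable.
2. Have one laboratory reserve two lots, each sufficient for the whole job.
3. Mill three independent batches of each wheat identically, including your ordinary wheat. Assay them together with the first lot, correcting for moisture. Every run needs kit controls plus stored normal and high-amylose reference wholemeals.
4. Run the second lot alongside the first on several days, changing nothing else. Your purchase hinges on this, because the shift varies by flour. A premium wheat can look far better with one lot and barely better with another.
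5. For each flour, take ln(lot 2 result / lot 1 result) in each run. Exponentiate the average and its confidence limits to get the lot factor. A single conversion is justified only if all the flours share that factor.
6. Separately for each lot, estimate the high-amylose fraction as p = (5 − N)/(H − N), where N and H are the ordinary and high-amylose percentages. If H is below 5, the target is out of reach with that lot. Cost each blend, and call a supplier cheaper only if both lots agree.
7. Assay the proposed blend with both lots, since the formula assumes additivity. Retain samples, and repeat step 5 before any future lot switch. If the old lot has run out, reassay the retained samples together.

To trace a disagreement, test purified starch from the same grain with both lots. Matching starch values implicate the flour matrix, but cannot go on a flour specification.

The evidence here is narrow. Two lots reveal neither the true value nor the worst possible shift, and baked products would need their own testing.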